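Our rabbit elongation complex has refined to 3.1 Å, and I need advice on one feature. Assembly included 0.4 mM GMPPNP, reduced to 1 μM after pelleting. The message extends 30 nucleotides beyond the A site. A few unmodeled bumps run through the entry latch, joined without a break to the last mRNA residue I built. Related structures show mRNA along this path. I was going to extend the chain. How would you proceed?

The unbroken connection to your message is what decides this. Leftover GMPPNP deserves the first fit when a shortened RNA leaves the latch vacant and a lone, nucleotide-sized feature appears there. Your message is long enough to fill the latch and visibly runs into it, so extend the chain as you intended.

1. Confirm the register from the codon-anticodon pairs, and count forward to identify the next residues in your transcript.

2. Add them one at a time in the 3′ direction, placing phosphates in the backbone peaks and using the related structures as a guide.

3. Consult a less sharpened map where the path weakens. Stop when you can no longer follow the backbone, and avoid interpreting the orientations of unresolved bases.

4. Refine with RNA geometry restraints against one half-map, then check the fit in the other and inspect for clashes with the latch.

5. Report the segment as downstream mRNA, noting any uncertainty in its register.

This feature gives you no reason to prepare a sample without the analog.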